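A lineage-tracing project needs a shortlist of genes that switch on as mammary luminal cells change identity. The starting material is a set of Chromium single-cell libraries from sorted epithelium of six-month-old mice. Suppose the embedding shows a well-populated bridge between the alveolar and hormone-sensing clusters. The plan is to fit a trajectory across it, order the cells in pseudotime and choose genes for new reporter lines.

A trajectory assumes that each barcode represents one cell, but a droplet labels whatever RNA it encloses. Let H and A be the mean normalized profiles of hormone-sensing and alveolar cells. A droplet holding one of each, a doublet, should resemble M = (H + A)/2. It will lie between the parents, contain extra transcripts and express nothing that both lack. Enough such droplets can form a bridge without any cell changing identity.

Loading predicts roughly 10% doublets or less, but counts only chance co-encapsulation. In adult mouse mammary epithelium, mixed clusters with doublet signatures can imply an overall rate several times that, probably because neighbors stay attached. They occur in sorted material as well. Neither size nor sorting therefore validates the bridge, and a workable screen follows from the properties of a pair.

1. Since pairs form within a library, cluster each sample before integration or trajectory fitting. Seek mixed clusters with increased transcript and gene counts but no specific markers.
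2. Since division also raises counts, score the cell cycle. Spare clusters with their own genes, such as Mki67, or singlet-level counts.
3. Since real pairs should resemble simulated ones, check whether DoubletFinder calls concentrate in the bridge. Working settings are 20% expected, pN = 0.25 and sample-specific pK.
4. Since pairs should resemble M, correlate M with the bridge's mean profile, using at least 0.99 as a working threshold. Compare H and A individually too, because relatives already correlate strongly.
5. Since no single sign suffices, remove only clusters showing high counts, no specific markers, concentrated calls and the mixture match together. Report them as putative doublets, merge the samples and repeat at 10%.

A real, RNA-rich intermediate could also resemble M. Before claiming one, stain some loading suspension for nuclei and a marker of each parent, then compare double-positive attached pairs, which suggest doublets, with single cells, which support co-expression. Fit the trajectory after screening, and choose reporter genes from the bridge only if it holds up.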